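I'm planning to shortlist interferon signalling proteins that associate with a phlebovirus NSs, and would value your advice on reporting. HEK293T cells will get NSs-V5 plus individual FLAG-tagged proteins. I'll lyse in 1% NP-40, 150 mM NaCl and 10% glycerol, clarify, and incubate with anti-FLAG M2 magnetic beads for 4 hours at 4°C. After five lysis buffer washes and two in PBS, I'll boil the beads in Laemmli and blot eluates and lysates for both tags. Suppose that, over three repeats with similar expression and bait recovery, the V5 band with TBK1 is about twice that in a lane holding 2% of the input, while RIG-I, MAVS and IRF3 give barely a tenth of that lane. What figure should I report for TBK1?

Let's do the arithmetic first. Twice a 2% input lane is about 4%, provided we loaded the whole eluate and the bands are within the linear range. If we loaded only part, we divide by that fraction. The other baits give about 0.2% on the same basis.

Could NSs be sticking to the beads or antibody? Those are identical in every pull-down, with similar expression and bait recovery. The three low lanes therefore put shared background at roughly 0.2% or less. It would need to be twenty times higher specifically with TBK1 to explain our result, so we can dismiss it.

What does our percentage measure? Clarification may remove NSs held in inclusions, capture is incomplete, and complexes can dissociate during seven washes or form during four hours in lysate. These effects could separate recovery from the fraction bound in cells severalfold. They prevent us from quoting occupancy or affinity, but do not undermine a reproducible twentyfold contrast for shortlisting.

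We should report that about 4% of the NSs in the clarified input was recovered with FLAG-TBK1, roughly twenty times the recovery with RIG-I, MAVS or IRF3, giving the spread across the three repeats. The fold difference is approximate because the comparison bands are faint. TBK1 belongs on the shortlist as an associated protein, whether the contact is direct or bridged.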